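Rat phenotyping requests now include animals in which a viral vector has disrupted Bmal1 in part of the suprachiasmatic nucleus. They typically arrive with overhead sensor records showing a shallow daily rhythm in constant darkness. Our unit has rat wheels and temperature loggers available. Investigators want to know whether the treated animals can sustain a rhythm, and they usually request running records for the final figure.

1. Do not promise cleaner rhythms from wheels. Mice without Bmal1 in vasopressin neurons generally stay weakly rhythmic in home cages, yet most become arrhythmic on wheels after about 10–20 dark days. Reports vary among labs, and rats may differ, so pilot the procedure below.
2. Book four weeks of darkness, since a fortnight can end before a rhythm does.
3. Log temperature in runners and in a group without wheels. Loss confined to running suggests an output defect. Loss of both readouts only in runners points to wheel access, while loss in both groups points to time in darkness.
4. Compute each rat's chi-square periodogram for days 1–10 and again for days 19–28. This matters most, because good early cycles can carry a pooled record past the threshold.
5. Verify that controls pass both windows and treated rats keep running. Short or sparse records can mimic arrhythmicity.
6. Confirm losses on actograms and tabulate the fraction rhythmic by instrument and window. Compare treatments only where both match, or recording differences may look biological.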